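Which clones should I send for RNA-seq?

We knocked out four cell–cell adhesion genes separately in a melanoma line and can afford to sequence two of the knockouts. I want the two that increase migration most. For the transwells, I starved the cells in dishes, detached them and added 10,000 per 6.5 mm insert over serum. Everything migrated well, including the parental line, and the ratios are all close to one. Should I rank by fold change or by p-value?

**Best answer**

Your parental cells met the serum straight after detachment, at about a quarter of the usual starting density for a connected layer. They probably had few junctions, so any restraint supplied by those junctions was already missing from your reference. That can lift parental migration to knockout levels and squeeze every ratio towards one. Either ranking could therefore spend your sequencing budget on noise.

Repeat the comparison with cells that have had the chance to join up.

First, find a density and settling time at which parental cells remain viable and show α-catenin along their shared edges. For the assay, wash all five lines into serum-free medium lacking insulin and IGF1, as both can hinder junction assembly. Start with 40,000 cells in 100–200 µL on each 6.5 mm, 8 µm insert, and put 600 µL of serum-free medium in the well.

Now leave them for 12 hours. This replaces starvation in the dish and, together with the higher density, is the essential change.

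Next, fix spares to verify junctions and see how many cells have already crossed. Carry the other inserts gently to wells containing 10% serum, with the tops still serum-free. Stop at roughly 6 hours for a fast line or 10–24 hours for a slower one. Calculate knockout count divided by parental count for each independent run, and shortlist the largest consistent increases.

Before ordering libraries, compare the shortlisted lines with parental cells under dense and sparse seeding, each with and without settling. Match the total hours of starvation. A gap that depends on contacts should shrink as the sparse or unsettled parental cells speed up.

This behaviour is documented for NECTIN1 and is only plausible for other adhesion genes, so some of yours may truly have no effect. You can judge that once the parental layer demonstrably has junctions.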